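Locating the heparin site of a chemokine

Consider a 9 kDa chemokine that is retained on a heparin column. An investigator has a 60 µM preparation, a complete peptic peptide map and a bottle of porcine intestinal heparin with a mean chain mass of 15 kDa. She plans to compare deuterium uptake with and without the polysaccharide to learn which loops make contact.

She should titrate, beginning near five proteins per chain. Long heparin gathers several proteins and may aggregate them, so even an equimolar dose can produce uniform protection and poor peptide recovery. The dose in mg/mL is protein (µM) × chain mass (kDa) / (1000 × ratio), here 0.18. She should compare 5:1, 2:1 and free protein, including labeling of 30 seconds or less, and retain the least heparin that reproducibly gives local protection with good coverage. Experience with this ratio is limited and inconsistent, making that deuterated comparison her necessary check.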